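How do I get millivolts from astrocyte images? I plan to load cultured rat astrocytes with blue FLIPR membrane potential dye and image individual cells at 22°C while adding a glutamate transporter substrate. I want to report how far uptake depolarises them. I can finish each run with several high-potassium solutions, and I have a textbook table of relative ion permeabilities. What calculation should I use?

Your signal arises as dye enters depolarising cells, and its millivolt scale comes entirely from the voltages you assign to the potassium solutions. Assign too narrow a range and every response shrinks. Putting textbook permeabilities into the Goldman-Hodgkin-Katz equation does this in some HEK cultures, losing a third to a half of each change. A Nernst fit above 10 mM K⁺ brings those cultures within roughly 10% of voltage clamp, but you need to check that it suits your astrocytes.

Step from 5 mM K⁺ to 15, 30, 60 and 120 mM, replacing Na⁺ and holding dye and quencher constant. Subtract background and divide each plateau, F, by baseline, F0. Regress ln(F/F0) on ln(K/5) for the four raised concentrations, allowing an intercept. The slope is the dye's apparent charge, |z|, which should be about 0.7.

A slope of 1 or more points towards understated responses, while one far under 0.6 could leave them doubled or worse. Take either result, or a curved plot, to a patch rig. If your plot is straight with a slope near 0.6–0.7, convert the uptake responses using ΔV = (25.4 mV/|z|) × ln(F/F0).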